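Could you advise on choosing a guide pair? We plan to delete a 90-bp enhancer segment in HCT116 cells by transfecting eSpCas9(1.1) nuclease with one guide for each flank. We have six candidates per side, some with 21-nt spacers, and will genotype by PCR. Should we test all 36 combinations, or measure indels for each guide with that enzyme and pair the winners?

Choosing partners by solo performance can mislead when the audition demands something that the real job doesn't. That is a risk with D10A nickase pairs, where a poor nuclease guide can work well, possibly because nicking needs only the HNH domain, while the nuclease needs RuvC too.

Your deletion, though, will be made by the very nuclease you screen with. You want both strands cut at each flank, so a guide that manages only a nick has a real shortcoming, and your screen will be right to mark it down.

Test the twelve singly with eSpCas9(1.1), judging the longer spacers by their indels like the rest. Pair the best from each side, and confirm the deletion by PCR as planned.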